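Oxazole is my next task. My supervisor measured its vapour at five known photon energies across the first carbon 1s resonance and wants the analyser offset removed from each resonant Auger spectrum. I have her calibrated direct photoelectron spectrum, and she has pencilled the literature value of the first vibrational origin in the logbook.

However precise that number is, it only helps if I can still identify the origin. Motion during the core-hole lifetime can make another vibrational peak look like it, which would push my scale too high.

So shape stability decides. I'll broaden the data to a common resolution and check each isolated participator band against her direct spectrum at all five energies. Whichever changes least and retains a clear peak becomes my anchor, and the first band must earn that role like any other. The correction to add is hν minus that peak's direct binding energy, minus its observed kinetic energy.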